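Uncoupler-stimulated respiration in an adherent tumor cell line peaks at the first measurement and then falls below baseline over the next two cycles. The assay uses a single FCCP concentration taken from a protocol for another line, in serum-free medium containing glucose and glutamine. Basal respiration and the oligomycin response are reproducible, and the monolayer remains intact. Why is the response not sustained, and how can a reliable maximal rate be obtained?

The FCCP concentration is probably too high. Excess uncoupler briefly stimulates respiration and then inhibits it, as mitochondrial depolarization impairs substrate uptake. The optimum is narrow, varies between lines, and is lower without serum or albumin to bind the drug.

Titrate FCCP after oligomycin at final concentrations of 0.125, 0.25, 0.5, 1 and 2 µM, using at least four wells per dose and three measurement cycles. Choose the lowest dose giving the highest sustained rate, and finish with 0.5 µM each of rotenone and antimycin A to subtract nonmitochondrial respiration. A plateau at a lower dose confirms overdosing.

If every stimulating dose fades, substrate supply is the next suspect. Add 1 mM pyruvate alongside 10 mM glucose and 2 mM glutamine, ideally as a second arm on the same plate. Include wells without oligomycin too, since it can cause maximal capacity to be underestimated in tumor cells. Also inspect the raw oxygen traces, and seed fewer cells or lengthen mixing if oxygen runs very low or fails to recover between cycles.

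Should the window remain too narrow, titrate BAM15 over roughly 1 to 10 µM, as it usually sustains respiration over a broader range. The present first peak should not be reported as the maximum.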